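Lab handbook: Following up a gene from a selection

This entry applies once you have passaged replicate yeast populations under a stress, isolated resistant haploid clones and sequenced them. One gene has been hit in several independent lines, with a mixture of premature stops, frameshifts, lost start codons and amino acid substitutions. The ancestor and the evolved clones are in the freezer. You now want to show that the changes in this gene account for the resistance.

A quick knockout could lead you to discard the right gene. Mutations that look destructive need not act like a deletion, which can be sensitive to the very stress they protect against. Base the test on the mutations you actually found.

1. **Pick several observed alleles, including a missense change and an apparent null.** Their annotations cannot tell you whether they behave alike.

2. **Make each exact change at the native locus in the ancestor.** Leave all other coding and regulatory sequence intact, since what remains may matter. Give the wild-type control any marker insertion you use. If you can afford only one set of strains, make this set.

3. **Spot tenfold dilutions of the ancestor, reconstructions and evolved clones together.** Add a deletion for comparison if you have one. Use the exact selecting medium, plus unstressed medium to reveal general growth defects. Related stresses and pathway reporters cannot stand in, because a deletion can match the alleles on both and still do the opposite under selection.

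4. **Call an allele sufficient when its reconstruction matches its evolved clone.** Call it equivalent to the deletion only if those two also match under selection. A sensitive deletion does not rule out the gene.

5. **Backcross the evolved clone for independent evidence.** Two resistant spores per tetrad indicate one locus. Sequence resistant and sensitive pools of about twenty spore clones each. A causal or tightly linked variant should approach 100% and 0% of reads respectively, with unlinked passengers near 50%. Score the heterozygous diploid too, although recessiveness does not prove complete loss.

6. **If a reconstruction falls short, return to the cross.** It can reveal other contributing mutations.

Deletions often do mimic disruptive alleles. The evidence for reversals is narrow and their frequency is unknown, so let step 3 settle the matter for your gene.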